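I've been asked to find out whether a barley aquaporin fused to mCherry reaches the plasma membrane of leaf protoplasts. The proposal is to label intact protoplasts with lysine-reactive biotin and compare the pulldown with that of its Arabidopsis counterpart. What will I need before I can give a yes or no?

A faint band alone won't settle it. Fyn-tagged mouse TMC1 labels poorly at the surface of PIEZO1-knockout HEK293T cells, although its human counterpart labels well. I have no evidence of that in barley, but I can check.

I'll inspect the predicted extracellular lysines, then label and image my construct beside an internally retained version, measuring confocal Manders overlap with a plasma membrane marker. If labeling clearly separates them, I'll trust it. If neither test does, I'll suspect delivery. If only imaging does, I'll keep the construct and blot isolated plasma membranes for enrichment over the control.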